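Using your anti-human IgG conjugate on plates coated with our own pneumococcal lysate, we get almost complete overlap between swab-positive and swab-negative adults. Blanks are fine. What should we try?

The likeliest problem is the lysate. Nearly all adults have IgG to pneumococcal cell wall polysaccharide and common proteins, whatever their swab shows. Try these on one plate with a few sera per group:

- Preabsorb sera with cell wall polysaccharide at 10 µg/mL for 30 minutes. A large drop shows that shared antibodies were dominating.
- Titrate from 1:100 to about 1:100,000, since saturation hides differences.
- Include serum on uncoated, blocked wells, which reveals sticking that ordinary blanks miss. Change blocker if these are high.
- Compare broth and 24-hour biofilm lysates, both at 2 µg/mL, from a strong biofilm former (check with crystal violet). Carried pneumococci form biofilms, so broth lysate can understate the response, though past carriers' signals may rise too.

If overlap persists, try purified capsular polysaccharide matching the carried serotype, ideally with paired sera. Even that may not separate the groups, because IgG reflects past exposure. For current carriage, use culture or lytA and piaB qPCR.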